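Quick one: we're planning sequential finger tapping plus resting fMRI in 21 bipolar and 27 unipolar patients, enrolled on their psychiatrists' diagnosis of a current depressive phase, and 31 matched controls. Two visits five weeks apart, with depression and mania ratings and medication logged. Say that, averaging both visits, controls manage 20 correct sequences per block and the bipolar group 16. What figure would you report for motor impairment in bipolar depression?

I start with a gap of four sequences against a control mean of 20. If I assume five-key sequences in 30-second blocks, that is roughly 2.7 against 3.3 correct presses per second. Both are below simple tapping rates of around five or six per second, so I don't expect a ceiling to compress the difference.

My next thought is whether everyone enrolled as depressed would actually be depressed at testing, since a clinical diagnosis could admit a few people with mixed, hypomanic or minimal symptoms. Could they produce the gap? Across 21 patients, the total shortfall is 84 sequences per block. For four such patients to supply it, they would have to score essentially zero. More realistically, if those four scored a normal 20, the other 17 would average about 15.1, a 25% deficit. If they scored a poor 12, the others would average about 16.9, a 15% deficit. Neither changes the picture, and your depression and mania ratings will show whether such patients are present.

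I also wonder about averaging across five weeks, during which people may improve through recovery or practice. Bipolar depressive episodes commonly last months, and motor slowing can outlast low mood, so I wouldn't expect the deficit to vanish between visits. Even a gap narrowing from five sequences to three would put each visit only about five percentage points from the average. Controls get the same practice, and a shared gain of two sequences at the second visit would shift the averaged percentage by only about one point.

I would report 20% fewer correct sequences in bipolar depression than in matched controls: 16 versus 20, or four fewer per block, averaged over both visits. I'd describe it as impaired sequential tapping performance in patients as treated, with the mood ratings and medication given alongside.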